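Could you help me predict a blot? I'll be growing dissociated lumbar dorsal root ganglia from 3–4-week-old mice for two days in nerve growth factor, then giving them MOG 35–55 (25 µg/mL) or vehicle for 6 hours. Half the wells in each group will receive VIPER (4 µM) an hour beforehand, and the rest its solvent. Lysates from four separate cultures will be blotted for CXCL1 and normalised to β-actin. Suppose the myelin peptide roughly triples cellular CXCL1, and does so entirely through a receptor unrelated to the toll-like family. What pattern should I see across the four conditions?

I start from what VIPER does. It is a cell-penetrating peptide that disrupts TLR4 signalling by interfering with the adaptors Mal and TRAM. If MOG 35–55 acts entirely through an unrelated receptor, the induction does not pass through that step, so VIPER has nothing specific to block.

Could the inhibitor suppress CXCL1 anyway? Cationic delivery peptides can disturb membranes and stress cells at high concentrations, and that could imitate a TLR4 block. To erase a threefold induction, though, it would have to substantially impair signalling or protein synthesis within seven hours. At 4 µM it is in the low part of its usual working range, where it generally spares responses to other receptors. I would expect any nonspecific effect to be small beside the induction. The VIPER-only wells will help reveal gross toxicity, and a matched control peptide would be the follow-up if suppression unexpectedly appeared.

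I also wonder about background TLR4 activity, since dissociation releases damage signals and the cultures contain glia and some macrophages. VIPER might lower resting CXCL1 slightly, but after two days of recovery I have no reason to think that such activity dominates. Endotoxin in the MOG preparation could add a VIPER-sensitive component, but your premise that the whole response is independent of toll-like receptors excludes that.

So I expect two weak bands and two strong ones. After normalising to β-actin and setting vehicle plus solvent to 1, vehicle plus VIPER should be about 1, MOG plus solvent about 3, and MOG plus VIPER also about 3. Actin should be similar throughout, and across the four cultures there should be a clear effect of MOG with no meaningful reduction by VIPER.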